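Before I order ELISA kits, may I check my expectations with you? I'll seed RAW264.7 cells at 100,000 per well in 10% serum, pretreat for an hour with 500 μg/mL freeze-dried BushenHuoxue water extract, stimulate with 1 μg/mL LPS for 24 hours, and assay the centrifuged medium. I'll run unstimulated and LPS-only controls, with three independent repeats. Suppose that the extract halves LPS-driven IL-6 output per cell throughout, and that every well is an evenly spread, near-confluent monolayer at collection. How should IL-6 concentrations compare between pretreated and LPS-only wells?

I start with what the ELISA responds to: IL-6 captured between two antibodies. Its concentration reflects output per cell, summed over the cells and the 24 hours, divided by the medium volume. With equal volumes, halving output should halve concentration unless cell number or detection also changes.

Could fewer cells imitate suppression? An extract at 500 μg/mL could be toxic, but halving the signal that way would require roughly half as many cells, which is hard to square with evenly spread, near-confluent monolayers everywhere. LPS does enlarge these cells and slow their division, so coverage is an imperfect count. Still, hiding the effect would take about twice as many cells in pretreated wells throughout secretion. From equal seeding, I would expect a much smaller difference.

Could the extract itself add or hide signal? Its pigments are washed away before colour develops, and although polyphenols can disturb antibody binding, they are already mixed with abundant serum protein and will be diluted further for assay. Any endotoxin it carries should add little to a near-maximal 1 μg/mL LPS stimulus. If the extract did nothing to IL-6 output, I would therefore expect the two stimulated groups to read about the same.

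I expect pretreated wells to contain about half the IL-6 concentration of LPS-only wells, with both well above unstimulated controls, which should be near the detection limit. I would order the mouse IL-6 kits and try a few supernatant dilutions first, since this stimulus will probably exceed the standard curve.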